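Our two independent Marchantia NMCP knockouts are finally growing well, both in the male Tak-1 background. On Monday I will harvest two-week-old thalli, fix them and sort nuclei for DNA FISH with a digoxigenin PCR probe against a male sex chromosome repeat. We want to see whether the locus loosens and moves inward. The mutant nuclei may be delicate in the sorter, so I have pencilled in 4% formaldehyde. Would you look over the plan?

Change Monday's starting fixative to 0.1% formaldehyde for all three lines. That is 125 µL of 16% stock made up to 20 mL. Stronger fixation sounds protective, but even routine concentrations can leave NMCP knockout nuclei without signal at this abundant repeat while Tak-1 hybridizes well. Light fixation can restore detection while leaving the wild-type locus compact and peripheral.

1. Fix additional portions of every line at 0.3% and 1%, because 0.1% has only qualitative support and may not be optimal. Give them all 30 minutes under vacuum at a common temperature.
2. Count the share of intact nuclei with signal, including dim, spread-out patches. Settle on one concentration with good outlines and high, matching detection across the lines.
3. For any blank knockout, probe spreads fixed in 3:1 ethanol and acetic acid. If they light up, the target is there and you should fix less.
4. Confirm the normal Tak-1 pattern, and check each line for changes in nuclear size and shape during hybridization.
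5. Compare volumes and edge distances only within the chosen fixation, and state each line's detection rate.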